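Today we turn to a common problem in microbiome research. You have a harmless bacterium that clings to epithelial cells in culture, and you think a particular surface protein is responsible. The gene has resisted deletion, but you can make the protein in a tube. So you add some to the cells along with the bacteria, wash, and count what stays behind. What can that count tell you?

Your count includes every bacterium held there, including any held by the protein you added. A full-length adhesin can catch a bacterium with one region and a host cell with another, so your intended blocker may raise adhesion tenfold. Nobody knows how common this is, so measure binding to each partner separately. If it binds both, cut it down until it demonstrably binds only the host. Then test the short form, the long form and an irrelevant protein together. Down with the short and up with the long supports an adhesin.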